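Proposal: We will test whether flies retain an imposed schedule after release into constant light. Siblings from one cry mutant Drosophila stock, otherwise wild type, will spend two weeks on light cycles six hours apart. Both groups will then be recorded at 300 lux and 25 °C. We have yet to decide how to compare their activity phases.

Review: Slow entrainment without CRY is a natural worry, but two weeks allows for it. The design also rests on one level of background illumination, which is risky whenever brightness moves one group more than the other. In comparisons of cry Pdf with cry flies, it can convert an apparent delay into an advance, so several intensities are needed.

That unexplained behavior, however, appears when PDF signaling is lost as well as CRY. Both of your groups retain it, and the phase of cry single mutants changes very little between 30 and 1,000 lux.

Go ahead at 300 lux with about 30 flies per schedule. Fit a cosine to each fly's second day, express all peaks on the same time scale, and report the difference in circular means with a bootstrap interval. Retained schedules should leave the groups about six hours apart.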